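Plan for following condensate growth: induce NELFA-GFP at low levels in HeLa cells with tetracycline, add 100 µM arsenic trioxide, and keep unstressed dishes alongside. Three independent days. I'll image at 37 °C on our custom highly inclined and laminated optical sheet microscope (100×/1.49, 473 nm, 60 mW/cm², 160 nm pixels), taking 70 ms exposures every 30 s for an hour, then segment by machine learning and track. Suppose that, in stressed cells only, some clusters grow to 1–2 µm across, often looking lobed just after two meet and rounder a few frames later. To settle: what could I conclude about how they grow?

Your interpretation rests on the change from lobed to round, so I would first ask whether the microscope could produce it. Inclined illumination can shade a field unevenly, and dim signal can give ragged segmented edges. But your resolution is roughly 0.2–0.3 µm, allowing for pixel sampling, and a 1–2 µm cluster spans about 6–12 pixels. Inventing lobes would take distortions of several pixels that appear specifically after two clusters meet and then subside. Optical distortion should instead follow position or a fixed direction, while noise should flicker regardless of encounters. That could matter for the smallest spots, but is unlikely for these large ones.

The other concern is that two clusters could overlap in projection, or one could leave the illuminated sheet, during a 30 s gap. That may account for an occasional event. It is a poor explanation for repeated encounters that leave a single, persistently larger object, since passing neighbours should often separate again. You can check in the raw frames that the product carries roughly the summed intensity of its parents.

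Light-induced clustering also seems unlikely. About 120 exposures amount to only 8.4 s of illumination, or roughly 0.5 J/cm², and your unstressed cells, imaged alike, do not show this growth.

You could reasonably conclude that the stress-induced NELFA-GFP clusters grow at least partly by coalescence, and that their rounding over tens of seconds to a few minutes is consistent with liquid-like relaxation under surface tension. That leaves room for simultaneous growth by uptake of soluble protein or Ostwald ripening, and it does not by itself establish phase separation as their origin. Comparing intensity gained at mergers with intensity gained between them would tell you how much of the growth fusion explains.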